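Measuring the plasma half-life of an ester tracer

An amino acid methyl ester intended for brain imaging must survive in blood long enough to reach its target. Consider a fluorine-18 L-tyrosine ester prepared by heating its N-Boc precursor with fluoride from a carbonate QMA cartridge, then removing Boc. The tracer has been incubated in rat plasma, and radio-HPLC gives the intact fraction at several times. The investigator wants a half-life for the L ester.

Most people would first fit an exponential to the intact fraction. However, this synthesis probably yields a nearly racemic ester, and esterases can cleave enantiomers at different rates. The fitted half-life would then describe a mixture.

Gentler elution is unlikely to rescue the preparation. Tosylate offers little advantage over hydroxide, and pretreating the cartridge with bicarbonate makes its eluate more basic than rinsing with water. Use water, but concentrate on the precursor. Among tert-butyl esters, expect partial loss of enantiomeric excess (ee) with N-Boc and almost none with N-trityl, although this ordering is provisional.

Because this tracer must be a methyl ester, either try its N-trityl precursor or label the N-trityl tert-butyl ester, deprotect, and esterify afterward. Both routes need validation. Using a chiral column that separates the racemate, calculate ee = 100 × (S − R)/(S + R) from peak areas before and after synthesis. If the esters coelute, hydrolyze in 6 M HCl at 120 °C for 10 minutes alongside a standard of known ee, neutralize, and analyze on teicoplanin. Repeat the incubation with verified L ester, then fit the curve.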